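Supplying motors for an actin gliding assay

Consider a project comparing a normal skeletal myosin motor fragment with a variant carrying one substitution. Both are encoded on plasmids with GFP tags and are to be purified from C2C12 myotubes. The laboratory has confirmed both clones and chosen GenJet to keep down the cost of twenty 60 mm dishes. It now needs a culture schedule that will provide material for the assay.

Most people would first follow the manufacturer and mix trypsinized cells with the complexes before replating. Cultures handled this way differentiate badly and express little myosin, even when extra cells are plated. The decisive change is to transfect an undisturbed monolayer and induce fusion that day.

Plate 600,000 myoblasts per dish and wait for approximately 95% confluence. For each dish, incubate 5 µg DNA with 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes at room temperature. Drain the cells, cover them with a fresh 500 µL of serum-free DMEM, and distribute the complexes dropwise. Following 20 minutes at 37°C, supply 5 mL warm growth medium. Wait 3.5 hours, wash with PBS, and change to differentiation medium with 2% horse serum and 1 µM insulin. Replace it daily until harvest on day 7.

Budget for roughly a quarter of a microgram per dish, but check with a pilot, because evidence is limited and yields vary widely. Inactive motors may need removing by two rounds of pelleting with actin and ATP.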